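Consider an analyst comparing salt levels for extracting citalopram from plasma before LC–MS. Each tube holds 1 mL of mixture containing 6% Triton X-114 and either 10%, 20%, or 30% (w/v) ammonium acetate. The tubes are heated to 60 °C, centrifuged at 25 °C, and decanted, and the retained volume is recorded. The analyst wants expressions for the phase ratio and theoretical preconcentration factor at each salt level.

The customary calculation equates retained volume with surfactant volume, which holds only if all the aqueous liquid lies on top. Expect that at 10% salt. At 20–30%, aqueous liquid can also collect beneath the surfactant, probably in part because salt makes it denser.

Call the upper, surfactant, and lower volumes U, S, and L. Decanting removes U, so the recorded volume is M = S + L.

For sample volume V, the theoretical preconcentration factor is F = V/S. The customary calculation instead gives F′ = V/(S + L). Dividing one by the other yields F/F′ = 1 + L/S.

Suppose, purely for illustration, that S is 100 µL and L is 50 µL. With V taken as the whole 1 mL, a tenfold factor would appear to be less than sevenfold. The true phase ratio, S/(U + L), is also overstated when M replaces S. Because L is zero in a two-layer tube, the error distorts the comparison between salt levels, and replication cannot average it away.

One reading of M cannot determine two unknowns, and there is no established value of L to subtract. The lower layer must therefore be physically removed, which also keeps its salt out of the extract.

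1. Examine a pilot at every salt level, counting layers and finding the viscous phase. The point between 10% and 20% where a third layer appears is unknown, and other conditions may shift it.
2. Decant and measure U.
3. In three-layer tubes, advance a microsyringe to the bottom, withdraw the aqueous liquid slowly, and record L.
4. Centrifuge again to verify removal, measure S, and then dilute with ethanol.
5. Calculate S/(U + L) and V/S, specifying whether V means plasma or mixture. Divide V/S by the subsequent dilution factor.

These ratios describe volumes only. Before choosing a salt level, assay the removed layers, compare pre- and post-extraction spikes, and test matrix effects separately. Prefer two layers whenever recovery is adequate.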